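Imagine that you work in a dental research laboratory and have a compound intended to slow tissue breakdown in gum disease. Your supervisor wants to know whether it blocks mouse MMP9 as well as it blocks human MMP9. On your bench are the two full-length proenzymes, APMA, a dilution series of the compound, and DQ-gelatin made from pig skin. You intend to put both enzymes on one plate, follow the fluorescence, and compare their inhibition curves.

Before moving an assay between species, ask whether each enzyme cleaves the substrate. Trouble arises with human DQ-collagen IV, on which 1 nM human MMP9 gives a good signal while active mouse MMP9 reportedly gives none. The evidence for that is limited, and anyone using that collagen should test both enzymes on it. But your substrate is porcine gelatin. Both enzymes cleave it, so you can carry on as planned.

First, write down the species of each enzyme and of the substrate. Activate the proenzymes with APMA overnight at 37°C. The buffer is 50 mM Tris at pH 7.5, with 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

Second, find your working concentrations. Use 25 µg/ml gelatin, and make a dilution series around 0.25 nM for the human enzyme and 1 nM for the mouse enzyme. Include wells without enzyme, and read for 30 minutes with excitation at 495 nm and emission at 515 nm. Choose concentrations where the initial rate is proportional to the amount of enzyme and stands clearly above the blank.

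Third, if you want to compare the preparations themselves, subtract the blank slope from each sample slope and divide by enzyme concentration. You need that calculation because the starting concentrations I gave you do not establish an activity ratio.

Fourth, add the compound series to each enzyme, keeping the solvent concentration constant and including uninhibited wells. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)], with each enzyme measured against its own uninhibited control.

Finally, plot inhibition against the logarithm of compound concentration, fit the two curves, and compare their midpoints across replicates. You can read these in the ordinary way, as the compound's potency against each enzyme under your assay conditions, and take that answer to your supervisor.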